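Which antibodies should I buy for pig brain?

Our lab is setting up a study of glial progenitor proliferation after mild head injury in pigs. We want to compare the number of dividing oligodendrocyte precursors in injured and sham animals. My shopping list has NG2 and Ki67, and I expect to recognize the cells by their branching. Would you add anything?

I would add Iba1 as inexpensive insurance. In adult male rats, NG2 staining can include dividing microglia, most of which are branched too. If pigs share that overlap, a microglial reaction to injury might swell your precursor numbers.

Run all three antibodies together on a few injured and sham brains, and work out how often NG2+/Ki67+ cells have Iba1+ cytoplasm around the nucleus. If that is rare in both groups, use your original count. If not, make excluding those cells your first move, and check the remaining population with PDGFRα.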